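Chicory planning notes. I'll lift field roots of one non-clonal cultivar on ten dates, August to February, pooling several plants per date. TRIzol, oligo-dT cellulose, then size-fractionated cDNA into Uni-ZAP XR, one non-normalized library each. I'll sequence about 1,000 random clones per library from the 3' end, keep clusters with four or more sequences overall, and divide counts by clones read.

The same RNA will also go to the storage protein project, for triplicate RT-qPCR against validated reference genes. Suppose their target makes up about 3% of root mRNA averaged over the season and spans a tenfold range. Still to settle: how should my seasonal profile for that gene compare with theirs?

Let's put the expected counts up first. At 3% of the mRNA, we get about 30 clones per library and 300 overall, so the four-sequence cutoff is irrelevant. A tenfold range might run from roughly 6 clones at the trough to 60 at the peak. Sampling error is about the square root of the count, giving 6 ± 2.5 and 60 ± 8. To hide that swing, the noise would have to be several times larger, although we won't distinguish 25 clones from 35.

Now we walk through the handling. TRIzol can carry polysaccharide over from inulin-rich roots, but that mostly affects yield, and both projects share the extract. Oligo-dT cellulose favours well-tailed messages, size fractionation removes short cDNAs, and ligation and phage growth favour some inserts. Those steps may shift our gene's percentage, but by a similar factor on each date, provided we keep the size cut consistent. To erase the pattern, the bias would have to change severalfold with season, and nothing here suggests that. Reading from the 3' end could split alleles of this non-clonal cultivar into separate clusters, so we should sum those that their primers amplify.

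Then we compare denominators. We measure a share of the cloned mRNA, while they measure against reference genes. Other transcripts would have to double the mRNA pool relative to those references just to halve our value. Some drift is plausible as the roots enter dormancy, but it should be small beside a tenfold change.

So we should see the same seasonal shape as they do, with the high and low periods in the same places. Ours will be more jagged, the highest point may move between similar neighbouring dates, and our fold range could read roughly sixfold to twentyfold because the trough count is small. We should scale each profile to its seasonal mean and overlay them with counting intervals on ours.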